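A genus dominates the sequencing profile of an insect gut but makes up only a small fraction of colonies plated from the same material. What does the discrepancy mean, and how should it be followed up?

Most likely the genus grows poorly under your plating conditions, so easier organisms are overrepresented. Alternatively, its reads are inflated by dead cells, high 16S copy number or contamination.

1. Check its identity and your extraction blanks. Intracellular symbionts such as Wolbachia won't grow on agar, and abundance in blanks suggests reagent contamination.
2. Compare your isolates' 16S with the dominant variant, since you may have cultured a minor relative.
3. Replate fresh gut on media suited to the genus, including low-oxygen and anaerobic conditions, for one to two weeks.
4. Compare genus-specific qPCR, corrected for copy number, with CFU per gut. A large signal drop after propidium monoazide treatment suggests dead cells.
5. If the profile came from RNA, ribosome-rich cells may be overrepresented. This varies between communities, so check by sequencing DNA from the same material.

If counts rise under new conditions, culture bias explains at least part of the gap.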